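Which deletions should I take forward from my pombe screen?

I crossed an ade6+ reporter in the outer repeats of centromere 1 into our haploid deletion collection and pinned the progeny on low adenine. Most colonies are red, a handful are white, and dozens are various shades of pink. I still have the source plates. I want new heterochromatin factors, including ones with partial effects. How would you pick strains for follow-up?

Most people take the whites and then the palest pinks, but pink is a poor guide, possibly because unrelated deletions change pigmentation. Repin onto minimal agar without adenine and grade growth as strong, intermediate, slightly above wild type or wild type. Keep everything in the top two grades, whatever its colour, and save no places for pinks. Both readouts find severe defects, but expect intermediate growers to be roughly four times richer in known silencing genes than pinks. Evidence is limited, so check where your library's known genes fall under each readout.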